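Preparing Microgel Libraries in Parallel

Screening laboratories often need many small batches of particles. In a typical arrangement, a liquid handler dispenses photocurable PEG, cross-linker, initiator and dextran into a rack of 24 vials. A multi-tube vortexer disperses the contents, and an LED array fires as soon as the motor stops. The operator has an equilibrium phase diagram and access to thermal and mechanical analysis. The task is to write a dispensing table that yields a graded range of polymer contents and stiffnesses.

The significant detail is that the light comes on as the motor stops. Vigorous agitation appears to mix the two phases partially into each other, and the network forms before they recover their equilibrium compositions. Pellet polymer content consequently varies about linearly with overall PEG concentration, P. A library arranged by PEG-rich tie-line endpoints may contain unintended duplicates or run in the wrong order.

Begin by assigning widely spaced P values to the rows, for example 2.2, 3.2, 4.2 and 5.3 wt%. At least a twofold span is advisable because content changes less than proportionally. Vary dextran across the columns, using the diagram to keep every vial well within the two-phase region and the dextran-rich phase in excess.

For each vial, compute the ratio of dextran-rich to PEG-rich volume:

VR = [(Pt − P)/(P − Pb)] × (ρt/ρb)

Here Pt and ρt are the PEG concentration and density of the PEG-rich phase, and Pb and ρb are those of the dextran-rich phase. The density ratio is approximately 1.0/1.1.

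Give all vials the same short interval before exposure. Delays of around half an hour can enrich the product in polymer, and longer ones can nearly eliminate it.

Wash and swell the particles, then pellet them under uniform conditions. Obtain polymer fraction by thermogravimetry as the loss between about 350 and 425 °C divided by the initial wet mass. Interstitial water makes this lower than the fraction within a particle. Fit a straight line against P with a free intercept, and interpolate to complete the dispensing table.

Next, compare vials from one row that lie on different tie-lines. They should agree. If they follow their endpoints, the instrument may be operating closer to equilibrium.

Model stiffness using both P, which tends to raise it, and VR, which tends to lower it. Validate on withheld formulations, and back up noisy single-particle moduli with rheology of annealed scaffolds.

Support for this procedure is confined to a single polymer pair at roughly 2.2–5.3% PEG and 22–39% dextran, and the mechanism has not been observed directly. Other compositions require recalibration. The rule should not be presumed for slow gelation, microfluidic droplets or previously equilibrated phases.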